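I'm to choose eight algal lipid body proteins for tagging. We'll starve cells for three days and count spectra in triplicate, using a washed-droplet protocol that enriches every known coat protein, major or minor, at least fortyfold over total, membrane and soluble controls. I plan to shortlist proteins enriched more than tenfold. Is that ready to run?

A fixed gate will remove candidates before I see them. Such gates lose any class of real cases that lacks the required property, as when a standard DNA size window hides fragile nucleosomes because they yield short fragments.

In crude lipid body preparations, that class can include the major coat protein, which may show no enrichment, possibly because contaminants dilute it and stray droplets enter the controls. There I would let abundance alone qualify a protein and draw no cutoff or verdict from the marker's ratio.

But the trouble needs true residents to fall below the gate, and here even the least enriched known one clears it fourfold. I'll go ahead, requiring two peptides and detection in every replicate, applying the tenfold cutoff and tagging eight survivors.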